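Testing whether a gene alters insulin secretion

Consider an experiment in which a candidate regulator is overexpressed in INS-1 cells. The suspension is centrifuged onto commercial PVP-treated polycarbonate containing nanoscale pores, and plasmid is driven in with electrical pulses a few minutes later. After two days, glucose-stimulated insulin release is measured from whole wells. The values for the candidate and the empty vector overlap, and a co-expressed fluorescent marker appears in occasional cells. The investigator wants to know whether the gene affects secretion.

A whole-well assay cannot answer this question when nearly all the insulin comes from untransfected cells. Delivery must be repaired first, starting with the surface. Although centrifugation appears to press cells firmly against any material, freshly deposited INS-1 cells receive very little plasmid through bare, PVP-treated or even fibronectin-coated polycarbonate. Alumina gives dramatically more, probably because cells grip it early enough to seal the pores.

Begin with membranes having 200 nm pores and about 0.6% porosity, and add about 12 nm of alumina by atomic layer deposition at 90 °C. Compare them with the original membranes, using the same pulses and the same interval after spinning, and measure labelled plasmid at once. Next, reseed known numbers and check expression and cell counts at 48 hours, since effective delivery can cost cells. Repeat the secretion assay, normalised to cell number, once a substantial share expresses the marker.

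The sealing mechanism is inferred, and the fibronectin evidence is slight and does not apply to cells cultured on membranes for hours. Actual efficiencies must come from a local pilot.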